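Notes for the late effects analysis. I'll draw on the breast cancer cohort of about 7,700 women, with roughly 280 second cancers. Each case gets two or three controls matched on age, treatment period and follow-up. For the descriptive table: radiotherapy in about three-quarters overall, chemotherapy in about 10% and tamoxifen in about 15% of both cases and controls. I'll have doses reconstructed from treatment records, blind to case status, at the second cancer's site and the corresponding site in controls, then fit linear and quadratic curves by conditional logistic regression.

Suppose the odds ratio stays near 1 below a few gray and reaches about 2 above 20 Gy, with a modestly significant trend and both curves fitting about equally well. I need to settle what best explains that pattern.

My odds ratio responds to whether cases received more radiation at the tumour site than their matched controls did at the same site. If radiation did nothing, I'd expect a flat curve unless something else tracked that local dose.

Chemotherapy or tamoxifen might, since they can cause leukaemia and endometrial cancer respectively. But both are uncommon and equally frequent in cases and controls. Even if chemotherapy doubled all second cancer risk and reached 30% of highly irradiated women against 10% of the rest, I'd get an odds ratio of only about 1.2. Tamoxifen's endometrial cancers arise far outside the breast fields. I can adjust for both, but expect little movement.

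Could recurrences near the fields be counted as new cancers? That would require many of my high-dose cases to be misdiagnosed, which seems unlikely where histology identifies a distinct primary.

I'd conclude that radiation most likely causes a real excess, roughly doubling risk in heavily irradiated tissue, though the estimate is imprecise. I can't infer a threshold or choose the curve's shape. A straight line reaching 2 at 25 Gy predicts only 1.08 at 2 Gy, which 280 cases cannot distinguish from 1.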